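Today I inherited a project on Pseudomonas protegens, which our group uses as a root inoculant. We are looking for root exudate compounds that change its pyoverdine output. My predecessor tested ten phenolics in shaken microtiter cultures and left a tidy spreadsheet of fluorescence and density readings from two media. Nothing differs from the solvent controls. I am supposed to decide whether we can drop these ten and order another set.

A quick verdict of "inactive" would treat a result from wells as a property of the compounds, and I might discard real inhibitors. If oxygen supply already restrained production in the controls, a further restraint might barely register. Switching media never changed the vessel. I have no direct evidence of this in P. protegens, so I need to look.

The essential job is to regrow the cultures with generous aeration: 5 mL in 50 mL conical flasks, at around 180 rpm. I will take all ten phenolics at the highest screened levels that leave growth normal. Plates will run alongside with identical inoculum, screening medium, solvent and temperature. Each vessel type gets its own controls and three independent replicates, with harvests aligned by growth curves.

Phenolics can fluoresce, so I need compound-only blanks. I will divide corrected supernatant fluorescence by density, then calculate treated over control, with an interval, for each format.

Anything that responds only in flasks gets a flask dose series, and I will record both outcomes. I will drop a compound only when both intervals exclude a change we would care about.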